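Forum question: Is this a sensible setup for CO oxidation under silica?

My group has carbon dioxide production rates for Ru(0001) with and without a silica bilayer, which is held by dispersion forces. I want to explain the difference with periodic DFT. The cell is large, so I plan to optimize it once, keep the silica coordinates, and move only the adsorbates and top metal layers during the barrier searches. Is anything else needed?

Best answer: Let the silica move vertically, or it cannot lift over CO and you will probably overestimate repulsion. Its horizontal position needs more care. Dispersion binding does not tell you where the rings sit during reaction, and moving them relative to a transition state can change a barrier by something like 0.7 eV. Simply freeing everything assumes that the whole sheet follows each intermediate.

Run two sets of nudged elastic bands from your optimized cell. One has completely free silica, whose drift you record. The other retains each silica atom's initial x and y, with z free. Neither necessarily gives higher barriers. Include CO entering and carbon dioxide leaving through each layer, and calculate the uncovered reference at matching coverages.

Then give each set its own kinetic model, using k = (k_BT/h) exp(−ΔG‡/k_BT) with suitable pressure and site area factors. Multiply each forward and reverse pair by the same factor to see whether the disputed steps affect production. Check against your rates, keep explanations that survive both treatments, and present other results as intervals.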